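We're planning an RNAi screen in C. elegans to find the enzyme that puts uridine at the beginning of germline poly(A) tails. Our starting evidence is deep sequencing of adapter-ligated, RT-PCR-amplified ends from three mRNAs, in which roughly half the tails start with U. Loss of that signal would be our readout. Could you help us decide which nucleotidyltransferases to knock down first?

Ligation-PCR reads can show plentiful uridine at the start of tails where other methods detect very little. Your screen could therefore chase a technical signal, and reanalyzing those reads cannot exclude that. Before choosing enzymes, sequence ribodepleted RNA from worms of matching age. Gather several dozen UTR-to-tail reads per mRNA, verify the boundaries against the genome, and calculate the uridine fraction at each early position. Start the screen if both the abundance and placement agree with your amplicons. If only a few percent start with U, reconsider its premise.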